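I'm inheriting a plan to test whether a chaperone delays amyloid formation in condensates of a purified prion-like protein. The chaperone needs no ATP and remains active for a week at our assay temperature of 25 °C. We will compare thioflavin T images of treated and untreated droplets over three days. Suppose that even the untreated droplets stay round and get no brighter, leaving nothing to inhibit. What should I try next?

People will wonder about the chaperone dying during the incubation, but its week of stability covers the run.

I notice instead that the control would be declared a failure on looks alone. With a marker that is positive from the first minute, "nothing changed" can mean either that nothing happened or that this view cannot distinguish the beginning from the end.

Untreated droplets glow when newly made, probably because they are viscous. For at least one protein of this kind, they also keep the same shape and apparent brightness while the sample converts to amyloid, though no cause has been established. My control could therefore be working perfectly well. Forcing it with heat or more protein might waste a usable assay, and matching images could make me dismiss an effective chaperone.

My next move would be to keep the conditions and replace the readout. I'd record whole-well fluorescence from both groups in a sealed plate, with 10–20 µM dye and identical agitation, every 15 minutes from mixing, and subtract matching blanks. Extra untreated wells would get preformed fibrils, which should bring the rise forward. I'd compare half-times between the fresh signal and the plateau across independent preparations, extending unfinished curves and reporting flat ones as no conversion detected. The control counts as converted if its bulk signal rises and stays up, and negative-stain electron microscopy reveals unbranched fibrils absent from the fresh sample.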